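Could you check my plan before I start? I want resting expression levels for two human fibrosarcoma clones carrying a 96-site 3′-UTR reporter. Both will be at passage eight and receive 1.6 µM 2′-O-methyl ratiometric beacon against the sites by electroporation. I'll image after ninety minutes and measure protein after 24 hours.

You are treating both groups alike, but neither is left undisturbed. Something applied to live cells for measurement can reset what you measure. Pacing cultured heart cells at one rate, for instance, seems fair but can mask inherited differences in beat length.

Your shared intervention is the beacon, which probably stabilises its target. Expect your "resting" protein levels to be high, and don't assume equal inflation in both clones.

Lower the dose before starting. In this line, mRNA and protein rise from 1.6 µM, while 0.4–0.8 µM already gives plateau detection. Pick the lowest dose on that plateau using single-molecule FISH. Then separately check each clone's mRNA and protein against a no-probe electroporation, at ninety minutes and 24 hours.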